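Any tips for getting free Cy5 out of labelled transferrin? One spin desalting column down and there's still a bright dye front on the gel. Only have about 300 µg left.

I'd run it through a second, fresh spin column. One pass often leaves visible dye, and a second usually clears most of it with roughly 80 to 90% protein recovery. Use a 7 kDa Zeba or similar, equilibrated in PBS, and load about 100 µL per 0.5 mL column. Pipette slowly onto the centre of the bed, since overloading or letting sample run down the side carries dye through.

If that doesn't suit or isn't enough, there are good alternatives:

- For a dilute sample, use a 0.5 mL, 30 kDa regenerated cellulose centrifugal filter. Do four or five PBS washes at 14,000 g for about 5 minutes each, then recover by reverse spin.
- If you can wait overnight, use a 10 to 20 kDa mini dialysis device against 500 mL to 1 L of PBS, cold and dark, with two or three changes. This works best for sulfo-Cy5.
- If the front barely fades, dye is probably sticking noncovalently to the protein and being released by SDS, which is common with nonsulfonated Cy5. Try a column with 10% DMSO in both sample and buffer, then exchange back into PBS. Use sulfo-Cy5 next time.

To check progress, run about 0.5 µg from before and after cleanup side by side, and scan before fixing or staining, without saturating the image. For routine uptake work, I'd stop once the front is below about 5% of the lane signal, since every extra step costs protein. Use low-binding tubes and keep the columns and filtrates until you've confirmed recovery.

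If a faint front persists, test it on cells before purifying further. Give serum-starved cells 10 to 25 µg/mL for 10 to 15 minutes, with and without a 100-fold excess of unlabelled holo-transferrin. If competition takes the signal close to background, the prep is good enough to use.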